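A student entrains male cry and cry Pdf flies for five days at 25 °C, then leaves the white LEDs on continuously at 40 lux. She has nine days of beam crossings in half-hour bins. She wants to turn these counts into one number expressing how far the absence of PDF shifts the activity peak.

Every record comes from one dim intensity, although these flies still detect brightness through their visual system.

Write the peak time on day n at intensity I as approximately P(I) + n(τ − 24), where P is the starting phase and τ is the period. Subtracting control from mutant gives

D(I, n) = Pmutant(I) − Pcontrol(I) + n(τmutant − τcontrol).

Pcontrol is almost flat. Pmutant varies enough to make D positive in dim light and negative in bright light. More flies at 40 lux only sharpen one point on that curve. She must therefore vary I, using about 30 flies per genotype at each of 30, 300 and 1,000 lux.

The last term accumulates roughly two hours daily, and mutant rhythms fade within about five cycles. She should therefore take fitted cosine peaks on day two and report periods and rhythmicity.

Because time is circular, she needs circular means and the wrapped difference ((D + 12) mod 24) − 12. Bootstrapping flies tests its dependence on I. One direction is justified only if the sign persists across intensities and repeated runs.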